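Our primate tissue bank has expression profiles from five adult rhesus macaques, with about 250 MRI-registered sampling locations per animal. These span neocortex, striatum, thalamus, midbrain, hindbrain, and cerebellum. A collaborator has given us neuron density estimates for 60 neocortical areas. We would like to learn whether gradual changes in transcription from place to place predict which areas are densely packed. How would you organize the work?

Build your expression axes from the complete macaque brain, and save the neocortical selection for the mapping stage. An analysis confined to neocortex sees only modest expression differences. The deeper and more caudal structures supply strong contrasts that may better define the axes passing through it.

Start by removing animal offsets without normalizing structures separately. Fold the left-right coordinate about the midline and standardize all three coordinates. Predict them from centered expression, X, with partial least squares, letting cross-validation choose the dimensionality and checking transfer to an omitted animal. Refit with every location, then compute T = XR, with R the model's rotation matrix.

Next, interpolate only the neocortical scores, take means within your 60 areas, and enter them together in a regression for neuron density.

Support for this choice is thin and comes from humans, so treat macaque density as an open question. Derive a rival set of axes from neocortex and bootstrap the gap in R², repeating with equal sample counts. Finally, check that the fit beats both rotated maps and plain coordinates.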